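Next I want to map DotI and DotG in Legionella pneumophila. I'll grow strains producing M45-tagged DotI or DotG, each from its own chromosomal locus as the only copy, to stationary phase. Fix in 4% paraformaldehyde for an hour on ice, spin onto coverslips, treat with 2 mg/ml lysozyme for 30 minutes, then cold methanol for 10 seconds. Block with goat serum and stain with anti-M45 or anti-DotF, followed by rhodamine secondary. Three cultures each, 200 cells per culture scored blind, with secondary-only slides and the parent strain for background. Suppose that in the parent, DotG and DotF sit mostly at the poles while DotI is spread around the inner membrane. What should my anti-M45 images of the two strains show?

Let's follow each protein from gene to image. We make it from its own locus as the only copy, so there should be little excess to spill elsewhere and no untagged competitor. The tag could impair stability or assembly, but to change our answer it would have to displace most DotG, concentrate DotI at the poles, or make either undetectable. That is unlikely for a short epitope. An anti-M45 blot would reveal major breakdown, and DotF staining checks that polar organisation survives.

Next we crosslink the proteins before opening the envelope, which leaves little opportunity for movement or extraction during ten seconds in methanol. Could antibody enter only at the poles and leave lateral DotI unseen? That would require strongly uneven access, whereas lysozyme and methanol should open fixed cells along their length. Finally, the untagged parent and secondary-only slides tell us how much fluorescence is unrelated to the tag.

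We should therefore see DotG-M45 mainly as polar foci resembling DotF, and DotI-M45 around the cell outline without consistent polar enrichment. Because these cells are only roughly half a micrometre wide, DotI may look patchy or blur across the cell body. The parent should show only background with anti-M45.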